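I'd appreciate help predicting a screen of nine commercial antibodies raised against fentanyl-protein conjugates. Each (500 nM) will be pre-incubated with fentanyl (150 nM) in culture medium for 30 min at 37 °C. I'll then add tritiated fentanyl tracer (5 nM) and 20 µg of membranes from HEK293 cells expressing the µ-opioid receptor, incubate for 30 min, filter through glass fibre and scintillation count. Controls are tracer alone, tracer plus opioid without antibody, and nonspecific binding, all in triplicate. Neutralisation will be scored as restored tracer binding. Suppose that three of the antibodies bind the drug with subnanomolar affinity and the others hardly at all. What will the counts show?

Restored binding requires an antibody to remove the competitor while leaving the tracer available. Tritiated fentanyl, however, looks the same to an antibody as unlabelled fentanyl. At 500 nM, IgG supplies about 1,000 nM of sites, leaving roughly 850 nM empty after pre-incubation. A subnanomolar binder will therefore capture nearly all the 5 nM tracer, leaving roughly picomolar concentrations free, far below the receptor's nanomolar dissociation constant.

The filter could complicate matters by retaining antibody-bound tracer. Most soluble IgG should wash through, although any that sticks would give counts unrelated to the receptor. Membrane-free wells would reveal this.

With the six poor binders, unlabelled fentanyl remains in 30-fold excess and displaces most of the tracer, leaving only a few percent of specific binding.

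The likeliest result is therefore high counts for tracer alone and low counts for all nine antibodies. The six poor binders will match the fentanyl-without-antibody control, while the three good ones will lie at or even below nonspecific binding and be scored as failures. Use a structurally unrelated tracer, such as tritiated DAMGO or naloxone, and confirm with antibody-plus-tracer wells that it is not captured. The three good antibodies should then restore most binding.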